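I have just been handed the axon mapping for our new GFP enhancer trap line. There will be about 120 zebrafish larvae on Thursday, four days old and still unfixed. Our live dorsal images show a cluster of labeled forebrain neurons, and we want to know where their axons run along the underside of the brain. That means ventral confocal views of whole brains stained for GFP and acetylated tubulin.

The jaw and eyes will block my view, and dissecting after paraformaldehyde would take roughly ten hours. So my choice of fixative matters most. I will fix the anesthetized larvae in 2% trichloroacetic acid overnight at 4°C, wash, and rock them in 1 mg/mL collagenase for 10–20 minutes. Once they start falling apart, I will wash again and swirl gently to release the brains. Both antibodies suit this preparation, although some other antigens and bright-field detail suffer. Recovery has not been quantified, so I will try a few larvae first.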